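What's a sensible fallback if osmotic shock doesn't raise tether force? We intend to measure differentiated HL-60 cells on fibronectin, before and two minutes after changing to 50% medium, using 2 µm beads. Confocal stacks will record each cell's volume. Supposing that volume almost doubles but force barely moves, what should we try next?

Best answer: People will suggest incomplete solution exchange, but that much swelling would show that the medium had arrived.

Consider instead that you're pulling against a supply. As with rope coming off a free reel, resistance can stay nearly level until the supply runs out. Neutrophil folds hold about one extra cell surface, and doubling the volume uses only some 60% of that. You could discard a correct measurement as a failed one.

These cells really can swell that far with no lasting tension increase that you can detect, probably because they unfold. Experience differs from lab to lab, so establish whether yours do. Compare the paired force ratios with an isotonic sham, and see whether the confidence interval excludes the smallest rise you care about. Confirm sensitivity with Arp2/3 inhibition, which should reduce force. Then work down through, say, 40%, 30% and 20% medium, checking integrity by dye exclusion, and use the first condition where force leaves its plateau in intact cells.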